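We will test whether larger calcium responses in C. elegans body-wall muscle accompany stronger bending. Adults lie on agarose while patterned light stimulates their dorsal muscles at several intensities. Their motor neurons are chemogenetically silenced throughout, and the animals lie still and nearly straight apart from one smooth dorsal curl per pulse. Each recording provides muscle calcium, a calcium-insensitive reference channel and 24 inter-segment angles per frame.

The primary outcome will be total bending, B = Σ|θᵢ|, where θᵢ is each inter-segment angle. This measure can mislead in crawling worms, whose undulation and turning tend to change in opposite directions and offset each other. That situation calls for separating the first two eigenworms from the remaining posture. Here the motor neurons are silenced and there is no travelling wave to trade against the curl. Total bending directly measures the response, so we will use it without decomposition.

For each pulse, we will subtract mean B during the preceding two seconds from mean B in a fixed response window. We will calculate the change in the calcium-to-reference ratio over the same windows. Frames with failed midline tracking will be excluded without knowledge of light intensity, and animals will relax to baseline between pulses.

We will regress the bending change on the calcium change using a mixed model that accounts for repeated pulses within animals. We will inspect the reference channel for contraction artifacts and report the slope with its confidence interval.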